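When does a measurement deserve the name we give it? Virologists estimate HIV particle release from the structural protein in culture fluid. Yet a drug that blocks assembly can raise that total while particles all but vanish, probably because loose protein escapes the cells and the assay counts it too.

Pharmacologists estimate metabolism from how much drug disappears in an enzyme preparation. A greasy drug also disappears without being metabolised, to an extent that differs between preparations for unknown reasons. Borrow another preparation's control, and you can invent metabolism or hide it.

Both totals contain something extra, and its share changes between the very samples being compared.

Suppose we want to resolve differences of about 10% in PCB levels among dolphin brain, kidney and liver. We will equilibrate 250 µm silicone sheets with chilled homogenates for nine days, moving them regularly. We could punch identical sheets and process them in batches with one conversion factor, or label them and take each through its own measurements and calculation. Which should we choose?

Again we have a single total from unlike preparations, so any passenger will inflate it unevenly. PCB dissolved in silicone corresponds to the particles. PCB in lipid that soaks into the sheet corresponds to the loose protein, and the common factor is our borrowed control. If sheets gained 1.2% in liver and 0.3% in brain, it would make liver look enriched by about 20%, twice the difference we seek.

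We cannot spin this passenger away or omit a cofactor, but we can weigh it, so choose the individual route. Lipid uptake is specific to the tissue and doesn't follow its fat content. On slender evidence, expect gains of about 0.3% in brain and twice that in leaner kidney. Weigh every clean sheet on a microbalance, and again after exposure, wiping, rinsing and drying. Then divide its concentration by 1 + Kf, with f its own fractional gain and K the compound's lipid/silicone partition coefficient, or 23 as a fallback.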